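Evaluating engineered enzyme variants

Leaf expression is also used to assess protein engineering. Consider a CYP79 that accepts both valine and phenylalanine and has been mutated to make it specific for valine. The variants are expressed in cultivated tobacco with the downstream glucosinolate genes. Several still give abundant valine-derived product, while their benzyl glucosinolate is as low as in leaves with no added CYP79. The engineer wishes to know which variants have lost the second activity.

Declaring all these variants fully specific would confuse a match to the control with an absence of activity. An active CYP79 can suppress host-derived glucosinolate, so residual enzyme product may simply have taken its place. The evidence is limited and comes from Nicotiana benthamiana, so the effect must be checked in cultivated tobacco.

The check is a second control, a comparably active CYP79 already known not to use phenylalanine, delivered with the same downstream genes and strain doses. All amounts are presented unsubtracted, alongside both controls and the detection limits. If the second control lowers benzyl glucosinolate, the background cannot be treated as constant.

For variant mean M and no-CYP79 mean B, residual production lies between max(0, M − B) and M, ignoring sampling error and assuming no stimulation of the host. A variant with M equal to B thus remains unresolved and needs a microsomal oxime assay with phenylalanine as the sole substrate. Because partner enzymes also shape the profile, any claim of specificity should be tested with both aliphatic and aromatic core pathways.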